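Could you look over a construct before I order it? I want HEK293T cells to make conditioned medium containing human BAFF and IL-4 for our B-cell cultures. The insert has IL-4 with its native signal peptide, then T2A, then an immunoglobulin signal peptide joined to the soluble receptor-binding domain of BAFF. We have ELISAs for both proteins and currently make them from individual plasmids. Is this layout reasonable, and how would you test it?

Your layout is reasonable, and I would order it as drawn. I would have suggested moving BAFF to the front if you were using the full-length, type II membrane form. Placing such a protein after a secreted partner and 2A can nearly eliminate its surface display while secretion appears healthy, although the evidence is limited to 4-1BBL with IL-12. Your BAFF has no membrane anchor and carries its own signal peptide. Both products are secreted, so there is no surface display to lose.

Proceed with the usual checks.

1. Confirm that IL-4 has no stop codon, the frame is continuous and BAFF ends with a stop.
2. Transfect the new vector beside your current plasmid pair, using the same total amount of DNA.
3. Collect medium after about two days and run both ELISAs.
4. Titrate it on B cells against your present medium, remembering that IL-4 will carry the T2A remnant.
5. If activity is poor, blot for uncleaved product.

If both yields and activity meet your needs, scale up.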